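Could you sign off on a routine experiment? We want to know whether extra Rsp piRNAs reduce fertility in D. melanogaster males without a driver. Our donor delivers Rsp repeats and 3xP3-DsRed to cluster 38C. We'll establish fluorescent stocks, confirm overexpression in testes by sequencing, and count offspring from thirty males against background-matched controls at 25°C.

One thing stands out: the tool for finding transformants brings an active promoter into a region with its own unusual mode of transcription. Such an addition may alter the handling of local RNAs, so that abundance no longer indicates activity. If 3xP3 does that here, your males would breed normally and you would wrongly call extra Rsp piRNAs harmless.

A marker left in a cluster can hide a phenotype even when sequencing shows overexpression, though the evidence is narrow and the mechanism untested. Before injecting, add loxP sites around DsRed. Cross validated lines to Cre, remove Cre again, and check marker loss and insert retention by PCR. Sequence and score parental, marked and marker-free males, basing your answer on the last. Also raise the RNAs from the native Rsp array. A Kipferl knockout serves only once replicated libraries show more Rsp piRNAs in those males' testes.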